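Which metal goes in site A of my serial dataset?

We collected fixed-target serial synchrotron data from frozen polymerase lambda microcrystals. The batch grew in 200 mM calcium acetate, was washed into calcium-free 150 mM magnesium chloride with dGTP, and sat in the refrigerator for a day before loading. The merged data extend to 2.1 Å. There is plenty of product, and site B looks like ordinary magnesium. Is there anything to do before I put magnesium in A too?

A merged serial map averages the active sites of all your crystals as they were when frozen. Its product density reflects reaction over the whole day, but its metal density shows only what was bound at the end. Site B can also exchange independently of A, perhaps along with the nucleotide. You can therefore have abundant product and pure magnesium at B while A remains roughly 70-80% calcium from the growth solution. Test that mixture first.

1. Write down every cation from purification, growth, washing and cryoprotection, including sodium counterions.

2. Put calcium at 0.7 and magnesium at 0.3 in site A as alternatives. Refine their occupancies with a total no greater than one, holding their B-factors near those of the ligating atoms. Give site B and the reactant/product fractions their own parameters. Rerun from other ratios to see whether the answer is stable.

3. Check the electron count. Calcium ions have 18 electrons, against 10 for magnesium or sodium, so a light ion would leave about six unexplained. That appears as positive difference density or a suspiciously low B-factor. You can also refine calcium alone to occupancy p and, if the site is full, estimate its true fraction as (18p − 10)/8. A p around 0.56 is compatible with none.

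4. Relax the distance restraints. Expect about 2.1 Å to oxygen for magnesium, 2.3-2.5 Å for calcium or sodium, and intermediate lengths for mixtures. Long bonds alone cannot establish sodium.

5. Merge with Friedel mates separate and calculate an anomalous difference map, ideally from longer-wavelength data. Calcium gives much more signal than either light ion. A blank site means something only if sulfur or phosphorus shows up.

Quote the occupancies as estimates. The starting ratio rests on little evidence, and your microcrystals may have exchanged further. If there is no excess scattering, accept the light ion that fits the geometry.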